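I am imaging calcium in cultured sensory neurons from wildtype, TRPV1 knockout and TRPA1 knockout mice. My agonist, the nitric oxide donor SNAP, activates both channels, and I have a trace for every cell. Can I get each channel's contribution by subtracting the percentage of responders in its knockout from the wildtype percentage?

Best answer: First compare TRPV1 deletion with acute blockade. Give wildtype cells 1 µM BCTC, starting three minutes before a five-minute SNAP application. Count fast and slow responders separately, splitting onset at about one minute. In parallel, use 100 µM AP-18 to confirm that TRPA1 carries the slow ones.

Deleting TRPV1 can nearly erase those slow responses, although blocking it spares most. Your subtraction would then credit TRPV1 with its partner's work. A good response to high-dose mustard oil does not rule this out.

If deletion removes what effective blockade spares, try restoring it with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, alongside untreated knockout cells. Recovery suggests that TRPA1 was present but insensitive. Treated double knockouts should stay near background while still responding to ATP.

Evidence for this collapse is thin, and labs using different agonists disagree. Many TRPV1 knockout neurons still respond to lidocaine or hemin. Pilot SNAP in your own lines, and measure amplitude too, since counts can hide smaller responses.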